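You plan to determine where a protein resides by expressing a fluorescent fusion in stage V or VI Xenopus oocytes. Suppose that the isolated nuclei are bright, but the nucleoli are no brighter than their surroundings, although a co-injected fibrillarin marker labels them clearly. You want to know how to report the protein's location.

Test the same mRNA in embryos before calling the protein non-nucleolar. Full-grown oocytes can miss true residents. In hands-on experience, tagged Dkc1 and Nop10 reach the nucleus with no detectable nucleolar buildup, although their partners Gar1 and Nhp2 accumulate. The cause is unsettled.

For Dkc1, simply switch to embryos, where it accumulates. For Nop10 or another protein, make this comparison with the full-length fusion and the fibrillarin marker.

1. Give oocytes 10 nL of mRNA at 100 ng/μL and isolate their nuclei 24–72 hours later in oocyte Ringer's solution (OR2).
2. Take images before and after a 20-minute OR2 soak, which removes soluble protein that may obscure nucleoli.
3. Give one- or two-cell embryos a starting dose of 100–500 pg from that batch, and examine them after gastrulation.

When neither system gives enrichment, check by blotting that the fusion is intact, then try a repositioned or smaller tag. When oocytes give enrichment, stay with them. When only embryos do, report the embryo localization and continue the work there.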